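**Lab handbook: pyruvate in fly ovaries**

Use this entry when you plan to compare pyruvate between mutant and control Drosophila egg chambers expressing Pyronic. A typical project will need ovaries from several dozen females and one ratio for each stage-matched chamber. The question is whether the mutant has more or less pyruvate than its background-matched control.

Yolk is strongly autofluorescent, so older chambers need careful correction. Ovaries are also untested for the convenient alternative to live imaging: Pyronic and Laconic retain genotype differences after brief cold fixation in adult male mushroom bodies. Start from that protocol.

1. Bathe fresh ovaries for 20 minutes in PBS with or without pyruvate, then follow steps 2 to 4. This checks the new tissue. Try 40 mM, borrowed from the lactate version of the check.
2. Fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes and mount. Keep handling identical so that preparation cannot masquerade as biology.
3. Excite at 458 nm and collect 480–500, 525–545 and 595–615 nm simultaneously. The third channel lets you unmix autofluorescence along with background.
4. Average YFP/CFP in a 1 μm slice through each chamber's widest part. Binding reduces FRET, so lower means more pyruvate.
5. Expect the pyruvate bath to lower the ratio, and image live if it does not. If it does, dissect both genotypes in PBS, repeat steps 2 to 4, and report a relative difference in fixed tissue.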